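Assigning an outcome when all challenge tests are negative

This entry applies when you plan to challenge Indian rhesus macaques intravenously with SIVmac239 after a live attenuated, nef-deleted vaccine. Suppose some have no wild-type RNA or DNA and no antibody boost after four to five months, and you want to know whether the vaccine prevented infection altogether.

Routine tests overlook the lymph node CD8+ responses to challenge-specific Nef that occur among these animals. A contained or cleared infection is the probable cause.

To check, stimulate mesenteric node cells with challenge-specific Nef peptides and stain for cytokines. Add a wild-type Nef stain of spleen, for which the evidence is just anecdotal staining after SIVrtTA vaccination. Read both blind against the same tissues from unchallenged animals given the same vaccine equally long ago.

Where those controls react similarly, leave classifications alone. Where signals follow challenge only, record probable controlled or cleared infection.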